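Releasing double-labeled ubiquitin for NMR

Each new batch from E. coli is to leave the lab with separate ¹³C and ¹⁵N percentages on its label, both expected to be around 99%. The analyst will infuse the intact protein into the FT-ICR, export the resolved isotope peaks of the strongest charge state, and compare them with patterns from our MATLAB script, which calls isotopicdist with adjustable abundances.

1. Calculate the fully labeled mass by hand. Ubiquitin's 378 carbons at 1.0033548 Da each and 105 nitrogens at 0.9970349 Da each add 483.9568 Da to the unlabeled monoisotopic mass. This reference is independent of the script.
2. Simulate 100% enrichment and compare the lightest peak with that mass. Near full labeling, edited isotopicdist can put protein peaks more than 15 ppm out of place, far exceeding a well-calibrated FT-ICR's error.
3. Compare the script's centroids with js-emass at 99%, since that is where you will fit.
4. Keep the script if both comparisons agree well within 1 ppm, and trace any remaining mismatch to the measurement or sample. If either differs by about 1 ppm or more, adopt js-emass and repeat step 2.
5. Calibrate to 1 ppm and match peaks within that tolerance. Exchanging ¹³C for ¹⁵N preserves the envelope's shape, so only small mass shifts separate the two enrichments.
6. Scan both in steps of 0.1 percentage point, and report the pair with the lowest root-mean-square intensity error, provided it lies inside the grid's edges.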